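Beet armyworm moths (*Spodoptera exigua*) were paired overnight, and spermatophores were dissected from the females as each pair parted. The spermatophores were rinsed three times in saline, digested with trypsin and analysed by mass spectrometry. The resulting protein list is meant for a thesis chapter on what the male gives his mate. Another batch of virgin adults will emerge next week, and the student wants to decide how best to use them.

Consider how a protein reaches this list. The male builds his spermatophore inside the female, so:

Dissected sample = male material + female material that survives rinsing.

The second term is of unknown size. Subtracting a virgin female's protein list cannot isolate the first, because that also deletes proteins both sexes make. Her contribution must therefore be reduced during formation.

That is possible because an *S. exigua* male, once started, finishes his spermatophore even without her. The procedure follows:

1. Pair virgins during the dark period and time the coupling.
2. At five minutes, ease them apart and remove the female.
3. Keep him alive in a clean container until the spermatophore is complete.
4. Collect it with clean forceps, snap-freeze it and extract with protease inhibitors.

Cleavage still occurs in such spermatophores, which points to proteases within the male term. Keep freezing delays short and equal, and search for semi-tryptic peptides.

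This argument infers purity without measuring it. Check the new list against the dissected samples and virgin tracts of both sexes, since five minutes of contact could leave traces.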